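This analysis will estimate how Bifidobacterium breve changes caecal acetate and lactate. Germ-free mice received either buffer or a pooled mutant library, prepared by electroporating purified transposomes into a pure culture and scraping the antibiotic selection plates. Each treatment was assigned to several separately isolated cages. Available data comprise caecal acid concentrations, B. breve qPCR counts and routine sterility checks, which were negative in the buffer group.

The library was made by electroporation, so no live donor entered its preparation. With conjugated libraries, donor E. coli can survive selection, colonise germ-free mice and alter metabolites while going unseen by recipient-specific qPCR. That route is absent here, and no donor screen is needed.

We will confirm colonisation from the existing qPCR and compare log concentrations between treatments, with cage as a random effect. We will report fold changes with confidence intervals, adjust for testing two acids, and interpret differences as effects of colonisation with the B. breve library.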